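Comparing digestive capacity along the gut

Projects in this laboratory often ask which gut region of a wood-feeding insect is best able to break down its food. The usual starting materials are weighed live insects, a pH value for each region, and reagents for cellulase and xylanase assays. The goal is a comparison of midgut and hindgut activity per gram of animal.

1. Isolate the midgut and both hindgut compartments in separate dishes of cold buffer at their luminal pH, so their contents cannot mix.
2. **Separate contents from wall before any grinding.** Open the segment and any peritrophic membrane, then rinse without scraping, saving every particle. Most midgut activity can remain with the tissue, probably beyond the wood's reach, so including it can put the wrong region first.
3. Disrupt and centrifuge each fraction, retaining the supernatant. Wash the pellet with protease inhibitors and extract it with mild detergent, since wood retains enzymes.
4. Assay both extracts at regional pH, with blanks to account for existing sugar.
5. Calculate (µmol sugar/minute) × (extract volume / assayed volume) / total insect mass, which puts samples on one scale.
6. Sum the extracts and hindgut compartments, then compare luminal totals within replicates. List walls and compartments too, because a hindgut lead may depend on summing.
7. Check contents plus wall against intact segments to detect losses. Record each region's luminal share, because few species have been characterized.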